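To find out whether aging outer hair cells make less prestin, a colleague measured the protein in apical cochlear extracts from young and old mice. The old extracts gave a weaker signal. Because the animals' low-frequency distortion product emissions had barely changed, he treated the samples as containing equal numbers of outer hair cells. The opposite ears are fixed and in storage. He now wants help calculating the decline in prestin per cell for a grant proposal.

The extracts came from the apex, which is where well-hearing mice can lose outer hair cells first. His only evidence for equal cell numbers is the emissions, and these can remain almost unchanged when about half, or even three quarters, of the cells at the corresponding place have died. The survivors or better-preserved basal cells may sustain the signal, although the mechanism is uncertain.

This could overturn his proposal. If half the cells remain and each contains its usual prestin, the extract will contain half as much without any decline per cell. He needs a measured denominator, which the stored ears can provide.

He should take young and old cochleae, plus middle-aged ones if available, and stain whole mounts with phalloidin and an antibody to myosin VI. Next he should image positions from apex to base, noting their distances from the apex and covering the entire stretch used for extraction. Basal counts cannot substitute for that stretch. In each field, he should tally inner and outer hair cells separately over 100 micrometers, taking extra fields wherever gaps cluster. Percent survival is 100 × old density / mean young density at that position in the same strain.

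He should then set survival beside the emission change at each frequency. A disagreement calls for checking the frequency map and neighboring fields, and a confirmed low count stands. Quieter stimuli in remaining animals may uncover deficits, while scanning electron microscopy can show whether surviving bundles are orderly.

Finally, for equal lengths of cochlea, he can divide the old-to-young prestin ratio by the surviving fraction to estimate relative prestin per cell, assuming the two ears aged similarly. He should not borrow a correction from the rough range above, which rests on males of a single strain.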